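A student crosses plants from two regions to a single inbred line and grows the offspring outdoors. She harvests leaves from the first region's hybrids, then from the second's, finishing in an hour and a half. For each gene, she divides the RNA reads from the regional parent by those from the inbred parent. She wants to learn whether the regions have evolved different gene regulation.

**Does dividing remove the effect of harvest time?**

Not necessarily. Alleles sharing a nucleus can respond unequally to light and temperature. Even this briefly, harvest order can shift more genes' ratios than region does.

**Can she correct her existing data?**

She cannot do so reliably. The regions never overlap in time, so she must report their differences as confounded.

**What should she do next?**

She should harvest again, alternating regions within randomised blocks, then fit log2 ratio = region + block + team + a cubic of order within team, using precision weights.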